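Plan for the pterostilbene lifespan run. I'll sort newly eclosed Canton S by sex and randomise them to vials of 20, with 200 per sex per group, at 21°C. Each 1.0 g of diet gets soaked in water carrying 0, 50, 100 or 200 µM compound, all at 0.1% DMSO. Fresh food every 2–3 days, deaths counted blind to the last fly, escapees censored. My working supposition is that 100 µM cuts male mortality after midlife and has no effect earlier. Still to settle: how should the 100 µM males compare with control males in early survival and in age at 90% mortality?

Your supposition translates fairly directly into a curve shape. Survival at any age reflects the mortality accumulated up to then, so equal early death rates give overlapping curves, and a lower rate after midlife makes them separate from that point onward. The age at 90% mortality falls well inside the affected period, whereas the median sits near its start.

Lifelong DMSO could conceivably shift the baseline, but every group gets the same 0.1%. To change your answer, it would have to interact strongly with pterostilbene or kill so many flies early that few reached the ages when the benefit appears. Neither is likely at this low concentration, and any modest solvent effect is already included in your control.

The tail is also less precisely measured than the middle of the curve, since only about 20 males per group remain at 90% mortality, or fewer after escapes. That could obscure a shift of a day or two, especially with counts every 2–3 days, but a substantial reduction should show. As a rough illustration, if late mortality doubles every ten days, cutting it by a third after the median would delay the 90% point by four to five days.

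If your supposition holds, the 100 µM males should match control males in early survival, apart from sampling noise, and reach 90% mortality at a later age. Their median should be unchanged or only slightly higher, and the size of the late gain will depend on how far mortality falls. Fix the age that counts as midlife beforehand, and compare the Kaplan–Meier 90% mortality ages with intervals that allow for vials, because an overall log-rank test can dilute a purely late effect. The plan can go ahead as written.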